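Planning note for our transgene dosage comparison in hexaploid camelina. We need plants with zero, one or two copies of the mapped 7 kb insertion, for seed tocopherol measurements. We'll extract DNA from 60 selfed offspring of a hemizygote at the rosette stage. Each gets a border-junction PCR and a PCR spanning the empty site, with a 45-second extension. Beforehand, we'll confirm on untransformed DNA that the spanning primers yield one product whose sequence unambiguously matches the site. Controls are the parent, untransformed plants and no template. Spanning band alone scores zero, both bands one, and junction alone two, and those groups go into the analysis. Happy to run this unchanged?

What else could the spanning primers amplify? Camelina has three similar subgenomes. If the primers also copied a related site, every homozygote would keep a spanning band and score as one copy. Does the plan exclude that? Only for DNA that contains an intact site. There the perfect match can outcompete related copies and give a clean sequence. What happens in a homozygote? Both sites carry 7 kb, too much for 45 seconds, so that competitor is gone. The primers may then copy a homeolog of the same size. Neither the parent nor untransformed plants would reveal it.

Would I worry in every species? No. At a locus with no close copies, the primers would have nothing similar to fall back on. I would also be content if a confirmed homozygote already gave no spanning band under these conditions. But this is a hexaploid, and there is no such control. Two-copy plants could end up in the one-copy group, distorting its tocopherol mean and emptying the top class.

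So I would not run this unchanged. Treat two-band scores as provisional, sequence the spanning product from those plants themselves, and compare it with all three subgenomes. Target sequence supports one copy, while homeolog sequence means probably two. If homeologs appear, move the primers' 3' ends onto distinguishing bases and rescore, checking that suspected homozygotes lose the band.

About 15 of the 60 should be homozygous. If none is, and the bands really are on target, I would suspect the insertion itself and use another line for the dosage comparison.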